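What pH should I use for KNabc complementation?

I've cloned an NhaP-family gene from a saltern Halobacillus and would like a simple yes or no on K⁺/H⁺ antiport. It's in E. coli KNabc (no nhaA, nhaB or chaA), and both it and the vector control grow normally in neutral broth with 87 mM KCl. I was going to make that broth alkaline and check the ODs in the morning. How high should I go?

**Best answer:** Use pH 8.0 and skip the KCl. With it, your vector control will grow too, and climbing to 8.5 can stop a real positive.

Make 1% tryptone, 0.5% yeast extract and 100 mM HEPES, adjusted only with Tris. Wait a full 24 hours at 37 °C, as rescue can start slowly.

The recipe has a short track record, so check that a known K⁺/H⁺ antiporter rescues while vector and Na⁺(Li⁺)-only cultures stay clear. If yours fails, see whether it outgrows the vector with 87 mM KCl. Confirm any yes in everted vesicles.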